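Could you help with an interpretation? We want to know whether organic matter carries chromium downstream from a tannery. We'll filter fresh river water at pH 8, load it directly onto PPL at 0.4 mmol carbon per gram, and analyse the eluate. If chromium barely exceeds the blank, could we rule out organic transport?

Most people would ask about overloading, but you are well below the limit of roughly 1 mmol per gram. My concern is inferring absence from one fraction, since a separation can send the target preferentially into another. In infected leaf extracts, discarding a medium-speed pellet loses most of the pathogen protein recoverable with the host's uptake compartments.

Your discard is the flow-through. Most ligands are charged at pH 8 and end up there with their metals, so you could dismiss a real carrier.

Acidify the filtrate to pH 2 with trace-metal-grade HCl, and run matching blanks. In fresh water, fourfold better retention of organic matter outweighs dissociation, yielding tens of times more chromium and about twice the copper, although copper gains nothing by mid-estuary. Because acid may redistribute metals or promote chromium(VI) reduction, test inorganic chromium spikes before attributing the recovered metal to native complexes.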